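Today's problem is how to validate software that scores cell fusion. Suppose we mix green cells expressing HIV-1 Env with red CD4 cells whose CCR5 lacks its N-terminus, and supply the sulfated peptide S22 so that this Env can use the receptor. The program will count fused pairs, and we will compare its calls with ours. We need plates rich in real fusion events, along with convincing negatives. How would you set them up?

You might mix everything at 37°C, or let the cells pair somewhere cool and add peptide shortly before warming. Either could leave you short of positives. With some Env, at least one, keeping peptide present through a 27°C hold raises fusion severalfold over direct warming, nearly to the level of intact CCR5. Supply it for only the final half hour and you are roughly back where you would be without a hold. Cooling and contact alone do not buy the gain. The cells need that time with the peptide.

Here are the steps. First, add S22 to 200 μM at the moment you combine green and red cells. That is the step to underline. Second, keep them at 27°C for two hours with the peptide still there. Third, move them to 37°C for two hours. Fourth, take your images and score them by eye without looking at the program's calls.

Some of you will remember 18°C holds for intact CCR5. We use 27°C because an Env adapted to the truncated receptor shows stronger signs of engaging it there, when that receptor is abundant. Whether 27°C also beats 18°C for peptide rescue remains open.

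Now, your Env and receptor density may behave differently, so on the first run include a plate that goes directly to 37°C with 200 μM S22. Give both schedules wells without peptide, and subtract that background from each. Do not assume that images taken at the end of the hold are negatives. If you want to use them that way, give extra peptide wells 2 μM C52L, a fusion inhibitor, just before warming, and require that they show no fusion.

If your manual counts show clearly more peptide-dependent fusion with the hold, build the validation set that way, with S22 in from the beginning. Otherwise, build it at 37°C.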